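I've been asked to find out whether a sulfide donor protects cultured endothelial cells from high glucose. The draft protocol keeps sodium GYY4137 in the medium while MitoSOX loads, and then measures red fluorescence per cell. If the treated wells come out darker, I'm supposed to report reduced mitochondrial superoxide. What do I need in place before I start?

The overlap between dosing and loading bothers me. This donor can quench MitoSOX on the agar plates used to grow C. elegans, through chemistry that isn't understood. That makes it a risk in my medium, though I can't assume it happens there. If it does, darker cells would not demonstrate protection.

I'll start with cell-free wells of medium containing vehicle, donor, dye with vehicle, and dye with donor. Concentrations, mixing order, temperature and timing must follow the real protocol. From each dye reading I'll subtract its dye-free partner. Should the dye control be too faint, I'll oxidize both dye groups equally.

A weaker corrected signal with donor would mean interference. I would then try washing the donor away before loading, including some vehicle cells given donor just before the wash. Those ought to match plain vehicle cells, although that wouldn't rule out interference from intracellular donor or a fading effect.

If the wells show no loss, I'll keep the draft and independently confirm any nearly blank cells. Otherwise, I'll validate sequential loading or another sensor first.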